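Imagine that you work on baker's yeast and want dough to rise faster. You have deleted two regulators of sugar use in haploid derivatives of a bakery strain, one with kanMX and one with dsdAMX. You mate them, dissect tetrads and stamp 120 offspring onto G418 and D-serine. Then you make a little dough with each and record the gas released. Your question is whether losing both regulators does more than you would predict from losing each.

A D-serine plate can give you the wrong genotype much more often than an antibiotic plate. We are unsure why, although the selection depends on nitrogen source and uptake, and mistakes in either direction are plausible.

Think about what that does to your dough. Suppose the alleles are equally common and a fraction e of strains land randomly in the wrong group. Each group's mean moves toward the other, leaving 1 − 2e of the difference. Set e to 0.15 and you lose nearly a third, of the interaction as well. If slow growers are the ones misplaced, you may discover an imaginary interaction.

Would your controls warn you? The parents are just two backgrounds. Stamping again repeats the same bias, and swaps in both directions leave the ratio looking lovely.

So you ask the DNA, for all 120 offspring. That is the step to remember. Take cells from the stocks used for baking and run colony PCR with three primers: one beside the locus, one within dsdAMX and one within the normal gene. Design them so band length tells you the allele. Give each parent a lane, and give water a lane. If you see nothing, repeat. If you see both bands, streak again and examine ploidy.

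Your G418 scores need a lighter audit, about thirty strains drawn from all classes, with everyone typed if an error holds up. Remember that a perfect thirty still allows a rate near one in ten at 95% confidence. If you have expression data, check that the deleted genes are silent.

Now line up plates and gels. Do conflicts favor a direction, a plate or a background? Settle them from single colonies. Write down the plate result, the gel result and your verdict separately, leave doubtful verdicts blank, recount segregation and analyze the verdicts.

This warning rests on little evidence, so let your own comparison decide whether future crosses can go by plates.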